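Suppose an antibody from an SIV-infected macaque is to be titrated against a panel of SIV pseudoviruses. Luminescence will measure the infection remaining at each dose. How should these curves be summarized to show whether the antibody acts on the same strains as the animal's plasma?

Describe percentage inhibition at concentration c as Mc/(K + c), where M is the plateau and K gives half of it. Inhibition reaches threshold T at c = KT/(M − T), which requires M > T. Plateaus between 20% and 50% therefore give no IC50, but do give an absolute IC20 of 20K/(M − 20).

For HIV-1 antibody CAP248-2B, IC20 tracks plasma, though your macaque antibody needs its own test. If plateaus are low, score every strain at IC20, checking that irrelevant antibody stays below 20% and weak neutralizers stay narrow. Keep the candidate if calls overlap and IC20 falls strongly as plasma ID50 rises.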